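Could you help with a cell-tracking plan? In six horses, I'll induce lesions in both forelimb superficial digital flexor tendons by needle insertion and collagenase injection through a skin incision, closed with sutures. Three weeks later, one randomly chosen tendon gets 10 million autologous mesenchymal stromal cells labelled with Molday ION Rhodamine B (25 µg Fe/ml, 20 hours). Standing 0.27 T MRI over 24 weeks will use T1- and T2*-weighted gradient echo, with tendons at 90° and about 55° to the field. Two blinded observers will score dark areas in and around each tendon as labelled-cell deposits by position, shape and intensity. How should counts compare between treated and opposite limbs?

Treated limbs should have more and larger dark areas, especially early, but expect some "deposits" in the opposite limbs too.

At several picograms per cell, you are injecting roughly tens of micrograms of iron, enough for a conspicuous T2* void even at 0.27 T. The main deposit should be easy to identify.

Faint spots are harder. Both limbs undergo incision, needling and suturing, which can leave haemosiderin, scar and metal traces that look dark just where you expect cells. Normal tendon is also dark at 90°. Imaging at 55° brightens tendon and helps separate it from label, but blood-derived iron stays dark, and blinding cannot remove that resemblance. As the label fades over 24 weeks, these mimics will make up more of your count.

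Scan both limbs just before cell injection, give the control tendon a vehicle injection, and analyse paired differences in new spots and void volume. Treat control-limb spots as background, and don't interpret them as cell migration without histological confirmation, including rhodamine fluorescence.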